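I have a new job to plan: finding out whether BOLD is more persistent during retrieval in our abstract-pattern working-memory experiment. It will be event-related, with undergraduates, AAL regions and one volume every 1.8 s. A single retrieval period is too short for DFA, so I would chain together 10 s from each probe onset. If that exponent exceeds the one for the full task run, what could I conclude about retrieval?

I couldn't conclude anything cognitive. In this kind of data, chaining phase-locked pieces generally raises the exponent above the intact run's, and most of the gap from similarly cut rest vanishes. I need comparators built the same way. I'll chain equally many 10 s encoding pieces in order, shuffle an equal length of 10 s rest pieces, and fit all three series over the same small scales. I expect retrieval to sit slightly above encoding overall. I'll report those contrasts globally and by region, and leave the full run out of them.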